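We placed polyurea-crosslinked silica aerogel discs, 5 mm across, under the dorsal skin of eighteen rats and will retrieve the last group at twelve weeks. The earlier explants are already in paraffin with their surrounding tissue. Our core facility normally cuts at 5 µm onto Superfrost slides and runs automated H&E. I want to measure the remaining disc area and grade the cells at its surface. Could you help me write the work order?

The most important line in your order is "Mount all sections on egg albumin-coated glass slides." This aerogel survives paraffin processing and sectioning, but it readily comes off Superfrost early in staining. You would probably receive rings of tissue around empty spaces. Those can look like resorbed discs, and surface cells may leave with the material, lowering your inflammation grades. Poly-L-lysine and silane have the same weakness, whereas albumin can hold the aerogel through H&E and coverslipping.

1. At the remaining retrievals, record whether each disc is present, its dimensions and its condition. Gather any equivalent notes for the earlier groups.
2. Have a disc that was never implanted processed into paraffin as a control.
3. Ask for 5 µm sections on the albumin slides, with spares. The disc is hard, so an even slice may take several attempts.
4. Send one explant section and one control section through the stainer first. Evidence for albumin is limited, and you need to know that it holds in your facility.
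5. Examine both before dewaxing and again after coverslipping. Aerogel missing at the first look points to cutting or transfer. Aerogel that disappears between looks points to failed adhesion. Release the batch once retention is satisfactory.
6. If any blocks have already yielded slides with holes, have them recut onto albumin. Where that is impossible, grade the surrounding tissue and mark the disc area and any disturbed interface as not assessable. A hole alone must never count as degradation.
7. Give the scorer the control slide and the name of the coating. Even unimplanted aerogel takes up some stain and may show striations, dark patches or unfocused regions.

When you write up the surface findings, describe cells as touching the disc. Its nanometer-scale pores are too small for light microscopy to establish growth into them.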